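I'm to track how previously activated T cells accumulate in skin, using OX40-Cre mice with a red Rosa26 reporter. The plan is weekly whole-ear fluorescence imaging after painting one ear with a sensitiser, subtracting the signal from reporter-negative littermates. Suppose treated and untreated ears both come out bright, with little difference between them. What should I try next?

Autofluorescence isn't the explanation, since the subtraction covers it.

I'm really letting one genetic switch stand for a cell type, in tissue where other cells might trip it and be counted too. Reprogrammed rat fat stromal cells pose this problem: several markers of myelin-forming cells are already on in the starting cells, so conversion gets overestimated. My equivalent is red keratinocytes. I'd overestimate resident T cells and could miss a real influx against that background.

OX40-Cre recombines extensively in healthy epidermis and hair follicles, so intact mice carry the change in skin as well as T cells. I'll section an untreated ear and co-stain for CD3 and keratin. OX40 staining won't help, as recombined skin can be negative. Then I'll put reporter marrow into irradiated Cre-negative hosts, wait eight to twelve weeks, confirm chimerism and image those.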